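When yeast broth is heated at 98 °C to convert canadine into berberine or tetrahydropalmatine into palmatine, most of the substrate disappears long before the product finishes forming. In shake-flask cultures, most substrate is gone by 4 hours, yet heating for 36 hours gives about four times as much product. Stopping at 4 hours therefore forfeits about three quarters of what you could obtain from these cultures.

The missing material probably waits in partly oxidized forms, since the conversion removes four electrons, although it could also be substrate bound to cells or plastic. Either way, much of the early deficit is recoverable, so follow the product.

Measure substrate (S0) and product (P0) before heating, because broth can already contain much of its final product. Work in molar units and calibrate your product assay up to S0 + P0. With S and P as the later concentrations, net yield is (P − P0)/S0, and the unaccounted material is S0 − S − (P − P0). Plain P/S0 is right only when P0 is negligible, and can otherwise make a poor conversion look nearly complete.

Net yields range from about a third to about 80% across broths, for unknown reasons, so measure your own. Stopping when the substrate has gone is still right if net product already matches the starting substrate.

Plan for about 36 hours, though the time needed to reach a plateau is not established. One way to find it is to heat sealed replicate aliquots with consistent air headspace and sample at 0, 4, 12, 24, 36 and 48 hours. Weigh them before and after heating to correct for water loss. Once product levels off or falls, count the remaining deficit as loss under those conditions, and use the earliest time that gave the maximum for later batches.

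Expect the lag in dilute yeast supernatant containing canadine too. For other tetrahydroprotoberberines, other temperatures, larger vessels or added oxidants, run the time course before fixing a heating time.

Keep heating after most of the substrate has gone, and stop when net product no longer rises beyond replicate error between samples taken many hours apart.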